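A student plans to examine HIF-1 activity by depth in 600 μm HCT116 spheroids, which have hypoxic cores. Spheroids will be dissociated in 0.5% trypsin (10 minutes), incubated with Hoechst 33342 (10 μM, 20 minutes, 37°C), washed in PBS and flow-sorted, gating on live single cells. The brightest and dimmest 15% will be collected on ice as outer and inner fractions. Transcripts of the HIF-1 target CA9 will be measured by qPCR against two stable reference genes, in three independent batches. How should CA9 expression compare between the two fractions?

CA9 should be fairly similar in the two fractions, perhaps modestly higher in the dim one, and the comparison will not measure expression by depth.

Hoechst reports depth only when it has to diffuse into an intact spheroid, staining outer cells strongly and inner cells weakly. Here the spheroids are dissociated first, so every cell meets the same dye concentration. Brightness will mainly reflect DNA content, along with differences in uptake and efflux. The brightest 15% will be enriched for late S and G2/M cells, and the dimmest for G0/G1 cells and those that pump out dye efficiently.

Hypoxic core cells tend to arrest in G0/G1, which could raise CA9 somewhat in the dim fraction. However, many well-oxygenated outer cells are also in G1 and will be collected with them. Any difference would therefore be an indirect consequence of cell cycle state, and a flat result would not mean that HIF-1 activity is uniform. Stable reference genes and three batches cannot restore the lost positional information.

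The student should stain the intact spheroids, wash them, and then dissociate quickly and keep the cells cold until sorting. Sections of a few stained spheroids will show whether the dye concentration and timing give a bright rim and a dim centre. With that order of steps, CA9 should be clearly higher in the dim, inner fraction.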